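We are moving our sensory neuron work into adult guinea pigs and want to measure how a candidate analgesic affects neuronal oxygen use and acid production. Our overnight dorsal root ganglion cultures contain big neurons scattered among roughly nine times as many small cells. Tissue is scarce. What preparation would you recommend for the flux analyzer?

Try the unpurified culture, because those big neurons may dominate both signals and purification risks losing them. This expectation comes from limited rat evidence, so verify it. Soon after plating on bare plastic, wash the loosely adherent neurons from sister wells. Assay everything together next day, then stain to confirm that washing removed neurons and spared plenty of other cells. For each background-corrected readout, the non-neuronal share is (washed rate / mixed rate) × (mixed non-neuronal count / washed non-neuronal count). Enrich only if that share could plausibly explain your drug effect.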